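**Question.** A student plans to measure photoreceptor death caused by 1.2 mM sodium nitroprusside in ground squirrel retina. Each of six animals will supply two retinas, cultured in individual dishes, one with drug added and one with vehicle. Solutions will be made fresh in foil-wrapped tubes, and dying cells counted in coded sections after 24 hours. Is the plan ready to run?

**Model answer.** Nitroprusside decomposes in light, but fresh, wrapped solutions take care of that.

A subtler issue is that test and control come from one individual. If a treatment can act on both, their difference omits whatever harm they share. This can happen in living ground squirrels: a damaging dose of nitroprusside in one eye may also injure the vehicle-injected eye, making the drug look weaker. Such experiments need baseline scans and separate vehicle-only animals.

The mechanism is unknown, but any route between the eyes requires the control retina to be in an animal that receives the drug. These retinas are removed and placed in different dishes before either is exposed, so no such route exists.

The plan is ready, and pairing usefully removes variation between donors. The student should subtract each vehicle retina's count from its partner's and analyse the six differences.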